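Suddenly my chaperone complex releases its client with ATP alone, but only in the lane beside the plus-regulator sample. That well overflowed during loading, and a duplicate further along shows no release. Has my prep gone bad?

Your prep is almost certainly fine. The plus-regulator sample most likely spilled into the neighbouring well, carrying released client with it. A deteriorated complex should have released client in the duplicate too.

If you have sample left, rerun the same ATP-only reaction with a lane of sample buffer between it and the plus-regulator sample. Use gel-loading tips, load slowly and fill wells no more than about two-thirds. You can also check the existing gel or blot for regulator, since finding it in the ATP-only lane would confirm carryover.

If the band disappears, carry on with this prep, note the overflow in your records and quantify from the clean gel. If it persists, repeat that reaction in a fresh tube, as some regulator may have got in during setup.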